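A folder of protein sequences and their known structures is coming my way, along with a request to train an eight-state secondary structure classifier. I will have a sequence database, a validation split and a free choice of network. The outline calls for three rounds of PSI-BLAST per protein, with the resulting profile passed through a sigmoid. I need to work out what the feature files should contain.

What catches my eye is that only the last profile would survive. Every round produces its own table of amino acid scores by position, and the early tables can be worth keeping. For the convolutional network SecNet, combining the first two UniRef90 rounds improves eight-state accuracy by just under two percentage points over the third alone. Unsquashed scores give it roughly half a point over sigmoid ones. Should that carry over, the outline would handicap my classifier.

My starting input will therefore be 40 raw log-odds values per residue, 20 from each early round. Because laboratories disagree on the benefit, I'll save all three rounds for a subset and train on the first, the third and the early pair, each raw and squashed. Several seeds and a paired bootstrap across my validation proteins will show the noise.

My officemate asks, "Does anybody actually know why that happens?"

I have no established explanation. Later searches might collect misleading sequences, and the sigmoid's penalty remains an open question. I'll adopt whichever input clearly leads and let computing cost break a tie.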